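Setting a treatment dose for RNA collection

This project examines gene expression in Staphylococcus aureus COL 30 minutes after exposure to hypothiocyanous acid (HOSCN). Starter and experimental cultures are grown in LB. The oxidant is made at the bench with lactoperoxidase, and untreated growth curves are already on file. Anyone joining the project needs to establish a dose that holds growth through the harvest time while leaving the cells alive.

An ordinary titration is sufficient here. Reaching an effective dose becomes a problem when COL is grown in supplemented RPMI, where even 250 µM does little despite the medium's low thiol content. These cultures are in LB, where about 135–250 µM gives a recoverable delay of one to two hours. Keep the medium and proceed.

1. Generate HOSCN just before use and filter out the lactoperoxidase, so that the enzyme does not carry over into the cultures.
2. Assay the stock by bleaching of 2-nitro-5-thiobenzoate, because every dose depends on this value. For a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. Bring three independent cultures to OD540 0.5 and divide each five ways. Always use this density, since the cells themselves remove HOSCN.
4. Give single doses of approximately 0, 95, 135, 175, and 250 µM. Make all additions up to the same volume with buffer, or dilution may be read as inhibition.
5. Record OD for about four hours, since even a two-hour stall can end in normal growth. If nothing stalls, recheck the stock.
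6. Select a dose whose delay clearly extends past the 30-minute harvest, so that RNA comes from arrested cells. Expect about 175 µM to serve.
7. Plate for viable counts before treatment and at harvest. Lower the dose if counts fall, because a recovering curve can hide partial killing.
8. Before sequencing, confirm induction of the HOSCN reductase gene *merA* to show that the cells responded. Look for roughly 30-fold on a Northern blot, which corresponds to around 100-fold by RNA-seq.

These doses apply to COL under the stated conditions. Repeat the titration after any change of strain, density, or medium.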